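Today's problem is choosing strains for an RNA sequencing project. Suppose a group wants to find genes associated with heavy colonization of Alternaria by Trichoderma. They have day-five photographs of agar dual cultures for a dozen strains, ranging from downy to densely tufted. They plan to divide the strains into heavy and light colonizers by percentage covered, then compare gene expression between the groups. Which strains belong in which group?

Think about where those percentages come from. Trichoderma advances across the colony and also builds upward, and on some hosts it enters along the agar. The camera records only the advance. A thicker strain can therefore colonize more heavily at the same apparent coverage. We know that from limited work with T. guizhouense, so for this collection it is a risk. If it happens, a heavy colonizer could land in the light group and blur the expression comparison.

So check the grouping before you pay for sequencing. Grow three or four plates per strain and measure coverage by image analysis on day five. Harvest every Alternaria colony whole, with the Trichoderma on top, and extract its DNA. Then count Trichoderma copies per colony by absolute qPCR, with validated specific primers and known standards.

Remember that spores and dead cells contribute. Where high counts accompany sporulation, repeat earlier before crediting hyphae.

If the two rankings agree, keep the original groups. If they don't, group by copy number and report coverage alongside it.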